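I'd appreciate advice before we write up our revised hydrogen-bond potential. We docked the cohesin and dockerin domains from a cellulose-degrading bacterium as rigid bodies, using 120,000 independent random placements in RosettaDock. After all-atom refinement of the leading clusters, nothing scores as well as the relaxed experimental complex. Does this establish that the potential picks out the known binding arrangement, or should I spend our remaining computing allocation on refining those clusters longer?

Spend it on replica exchange. Random placements can leave lower-energy wrong funnels untouched, making a flawed potential look sound. Longer refinement revisits known basins, and split-run agreement cannot certify coverage.

Run four independent low-resolution simulations, swapping among three temperatures so the domains repeatedly bind and release. Exclude the hottest level and interchain scores above +10. Refine everything else with your native's protocol, then plot interface energy against interface RMSD. A clearly deeper non-native funnel refutes your claim. Converged searches with the native clearly lowest support it provisionally. Otherwise, leave it undecided.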